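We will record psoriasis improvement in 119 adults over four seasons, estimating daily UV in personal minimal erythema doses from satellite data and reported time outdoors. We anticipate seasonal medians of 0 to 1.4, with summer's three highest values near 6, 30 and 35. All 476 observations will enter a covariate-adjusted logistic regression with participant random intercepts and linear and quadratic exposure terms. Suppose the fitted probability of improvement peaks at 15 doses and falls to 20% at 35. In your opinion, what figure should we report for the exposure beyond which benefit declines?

The curve seems to say that benefit declines beyond 15 erythema doses a day. However, 474 of the 476 observations lie at or below about 6, and none falls between 6 and 30. The descending limb therefore rests on two yes/no responses with enormous leverage. Even without those, a quadratic fitted to a plateau must eventually turn downward. Daily doses of 30 to 35 would also cause severe burns, suggesting errors in reported time or dose conversion.

Check those two records, refit without them, and show the curve only up to about 6. Report no threshold, because the peak at 15 is the model's interpolation across a range containing no data.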